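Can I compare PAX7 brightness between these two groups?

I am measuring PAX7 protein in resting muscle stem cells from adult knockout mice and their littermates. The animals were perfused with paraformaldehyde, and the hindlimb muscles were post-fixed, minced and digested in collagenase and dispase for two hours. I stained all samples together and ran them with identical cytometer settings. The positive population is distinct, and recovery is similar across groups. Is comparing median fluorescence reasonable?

Yes, go ahead. A two-hour digest would be worrying with living muscle, where dissociation activates p38 and JNK, pushing stem cells towards activation and death. PAX7 protein also falls during live isolation. Your tissue was fixed before it met the enzymes, however, so the cells could not mount that response. Kinase inhibitors or a shorter incubation would offer no protection you lack. Gate single PAX7-positive cells using your staining controls, calculate a background-corrected median for each animal, and compare genotypes with each mouse counted as one replicate.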